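A hasty reader, seeing protein survive in frog egg extract, would call it inherently stable. Yet the cell lysate used to make it can add phosphates, giving it a head start toward a protected form, so too little appears degradable.

Likewise, DNA sequencing reactions meant for guanine and adenine also cut at the thymine substitute aminoallyl-dU, for unknown reasons, and the extra bands can pass for guanines. In both cases, the procedure makes something that gets credited to the sample.

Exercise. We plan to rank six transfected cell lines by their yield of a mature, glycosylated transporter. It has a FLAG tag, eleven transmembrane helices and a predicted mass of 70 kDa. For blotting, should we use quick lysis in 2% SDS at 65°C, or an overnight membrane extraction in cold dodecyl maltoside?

Solution. The quick route treats a delicate molecule harshly, which can create forms the sample never held. Here hot SDS corresponds to the lysate or cutting reagents. Even at 65°C, it can turn most of a multipass protein into a sharp aggregate band about 25% above the monomer, resembling a glycoform. The real glycosylated monomer can run below prediction, so you could be ranking aggregates.

Unlike phosphorylation, this cannot be undone, so choose the overnight route. Extract in 1% dodecyl maltoside at 4°C, clarify, and denature in reducing sample buffer overnight at room temperature. Run a heated SDS lysate alongside before assigning bands, and exclude those that grow at the expense of lower ones.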